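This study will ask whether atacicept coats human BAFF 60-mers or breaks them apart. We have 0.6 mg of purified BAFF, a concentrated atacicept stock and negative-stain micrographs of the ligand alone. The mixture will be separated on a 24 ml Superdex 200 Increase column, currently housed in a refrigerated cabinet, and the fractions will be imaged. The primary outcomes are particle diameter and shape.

What reaches the grid depends on temperature, because this complex precipitates on ice and redissolves intact at room temperature. Analyzing only a cold supernatant could wrongly suggest that the particles had been destroyed.

We will combine the BAFF with 6.3 mg atacicept in about 200 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. After confirming that a chilled aliquot clears on warming, we will ice the mixture for one hour, spin briefly at 4°C and retain the pellet. The supernatant will be checked for BAFF, as the yield is unknown.

The pellet will be redissolved in the same buffer at room temperature. The column will leave the cabinet, and clarification, chromatography at 0.6 ml/min and collection will all take place at room temperature.

Early fractions containing both proteins by SDS-PAGE will be diluted to 20 µg/ml and stained with 2% uranyl formate. Separate particles near 340 Å, against 220 Å for bare BAFF, will indicate coating. No precipitate will be classed as irreversible before it has been warmed.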